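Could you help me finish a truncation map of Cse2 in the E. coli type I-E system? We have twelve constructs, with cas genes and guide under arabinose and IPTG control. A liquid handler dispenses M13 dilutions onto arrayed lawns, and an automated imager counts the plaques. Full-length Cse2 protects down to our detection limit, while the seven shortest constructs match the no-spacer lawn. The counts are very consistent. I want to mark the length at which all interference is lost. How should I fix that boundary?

Fix it by plasmid transformation, because some of those seven constructs may still interfere. The imager counts precisely, but it still counts plaques. Each plaque grows through repeated infection cycles, which probably swamp a partial defence. A colony depends on a plasmid establishing in one cell, so weak interference can lower colony counts while leaving plaque counts unchanged. This can happen even though the full-length system has a far larger effect on phage.

1. Choose a backbone compatible with your resident plasmids. Prepare it empty, with the protospacer and a functional PAM, and with the same insert carrying a known escape mutation, such as a first-position seed mismatch.
2. Grow the truncations, the full-length parent and the no-spacer strain with 1 mM each of IPTG and arabinose before making them competent. Complexes must be present when the DNA arrives.
3. Electroporate separate aliquots with about 10 ng of each plasmid and select for it. Use at least three independent batches per strain.
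4. Have the imager count colonies, and convert to colonies per microgram. Within each batch, calculate I = log10(empty-vector efficiency / target efficiency), which cancels competence differences. Subtract the no-spacer value to correct for plasmid preparation quality.
5. Confirm that the parent gives I near 2 and that the escape plasmid transforms like the empty vector in every strain.
6. Set your cut-off from replicate scatter around the no-spacer baseline. Score any reproducible, target-specific reduction as activity. Score a construct as inactive only if its confidence interval includes zero and excludes about 0.5, a threefold effect. Repeat ambiguous constructs.

That margin is a working suggestion, so label the boundary as the loss of detectable interference under these conditions. Evidence for the greater sensitivity of transformation is narrow, and you can check it by including a known weakened control, such as a suboptimal PAM.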